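Dear student,

A chitin response assay is supposed to tell us how sensitive a root is to a fragment of fungal wall. Yet Medicago roots cut that fragment into weaker pieces within minutes, and so seem less sensitive than they are. An enzyme inhibitor helps, supplied both before and during exposure.

What I take from this is that the measuring period is itself reaction time, and protection has to last through it. That brings me to your project.

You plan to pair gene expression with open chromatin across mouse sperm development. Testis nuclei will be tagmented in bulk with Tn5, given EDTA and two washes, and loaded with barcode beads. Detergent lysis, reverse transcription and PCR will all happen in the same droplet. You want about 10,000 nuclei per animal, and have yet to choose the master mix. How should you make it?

Your protection ends before your longest incubation starts, and any enzyme carried across can resume work on the thing you hope to measure. For the root's enzymes, read residual Tn5, and for chitin, the DNA exposed by lysis. You will want 4 mM MgCl₂, which recovers more RNA than 2 mM, but it lowers the fraction of chromatin reads in peaks. Revived Tn5 and priming by free adapters are the probable reasons. Closed regions could then look slightly open, blurring your developmental stages.

With two suspects, you should use two additives. Make the mix to give 4 mM MgCl₂, 1 µM decoy duplex that your primers cannot amplify, and 0.5 µM adapter-complementary oligonucleotide, blocked at its 3′ end, in each droplet. Begin with 90 minutes at 42°C. Pilot it beside plain 2 and 4 mM mixes at equal depth, aiming for the peak fraction of the first and the RNA yield of the second.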